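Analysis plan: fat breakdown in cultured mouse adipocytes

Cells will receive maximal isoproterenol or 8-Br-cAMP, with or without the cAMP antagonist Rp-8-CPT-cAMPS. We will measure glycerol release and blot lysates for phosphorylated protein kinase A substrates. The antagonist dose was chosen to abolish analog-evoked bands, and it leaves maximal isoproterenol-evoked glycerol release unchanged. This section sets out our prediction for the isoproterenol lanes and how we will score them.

Predicting unchanged bands from unchanged glycerol release would probably underestimate inhibition. Lipolysis may need only a fraction of the activated kinase, whereas the blot sums many pools. We therefore predict a partial loss of isoproterenol-evoked phosphorylation. Using stimulus doses that give similar band intensities, we will calculate inhibition as 1 − (increase over basal with antagonist)/(increase over basal without antagonist). Because this expectation rests on limited smooth muscle evidence, we will run separate concentration curves for phosphorylation and glycerol. If lipolysis has little reserve, the two may fall together.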